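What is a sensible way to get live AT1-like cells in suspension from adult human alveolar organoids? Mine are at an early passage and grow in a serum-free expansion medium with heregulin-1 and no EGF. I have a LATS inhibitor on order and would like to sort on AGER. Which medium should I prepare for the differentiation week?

Most people would drop the Wnt activator and growth factors, but with the inhibitor that gives small, vacuolated organoids. Add it to complete expansion medium instead, where AGER still appears and growth continues. The culture will be mixed, and the recovered cells mostly transitional between type 2 and type 1. If the inhibitor itself makes organoids hard to separate, keeping the factors will not shorten digestion, so allow up to 30 minutes and watch it. Prepare complete medium, and count live AGER-positive cells before booking the sorter.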